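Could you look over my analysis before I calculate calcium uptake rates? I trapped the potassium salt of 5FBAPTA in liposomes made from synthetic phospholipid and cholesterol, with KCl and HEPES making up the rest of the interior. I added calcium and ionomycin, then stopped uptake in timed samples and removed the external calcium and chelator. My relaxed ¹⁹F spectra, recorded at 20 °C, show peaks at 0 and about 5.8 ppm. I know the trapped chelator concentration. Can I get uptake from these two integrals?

Yes, those two integrals are enough. They would fall short in red cells, where some of the calcium complex appears to attach to protein, probably hemoglobin. That signal broadens out of sight at 20 °C, hiding roughly a third of the chelated calcium. Such cells need washing, lysis and a spectrum at 37 °C, with the broad peak near 7.3 ppm counted as bound. Your liposomes contain no protein, so that complex cannot form.

I would go ahead as follows.

1. Integrate the free peak, F, at 0 ppm and the calcium complex, B, at 5.8 ppm.
2. Calculate f = B/(F + B) for each sample.
3. Multiply f by the trapped chelator concentration to obtain chelated calcium per liter of internal volume.
4. Subtract the starting value and divide by elapsed time, using early samples in which plenty of chelator remains free.
5. Compare the rate with that of liposomes given no ionomycin.

There is no reason to break the vesicles open or repeat your spectra at a higher temperature.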